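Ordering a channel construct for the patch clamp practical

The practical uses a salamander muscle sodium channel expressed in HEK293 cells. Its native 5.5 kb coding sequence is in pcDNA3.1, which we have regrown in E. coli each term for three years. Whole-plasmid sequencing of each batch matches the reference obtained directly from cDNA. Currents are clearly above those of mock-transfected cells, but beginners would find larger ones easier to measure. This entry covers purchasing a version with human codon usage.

The native plasmid keeps its full sequence through repeated bacterial growth. When a sodium channel gene rearranges in E. coli, routine optimization may not rescue it, and recoding for the greatest possible difference from the original DNA is worth trying. This gene is stable, like many sodium channel genes, and our only aim is more expression. Use the ordinary service.

1. Submit the verified coding sequence for standard human codon optimization, because that service is designed for expression.
2. Translate the proposed sequence before approving it, since the protein must remain the same.
3. Order it in the existing vector, so that a change of backbone does not confuse the comparison.
4. Grow it as usual, then digest and fully sequence the transfection batch, because any new construct needs verification.
5. Record the new construct, the native construct and mock controls under the same conditions, since optimization does not guarantee larger currents.
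6. Keep the native stock, because it provides a dependable fallback for the class if the purchase brings no improvement.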